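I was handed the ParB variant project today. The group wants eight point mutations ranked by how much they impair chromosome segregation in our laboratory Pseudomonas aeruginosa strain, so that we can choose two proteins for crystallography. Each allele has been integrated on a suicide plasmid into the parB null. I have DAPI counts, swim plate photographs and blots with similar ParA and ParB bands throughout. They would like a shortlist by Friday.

My ranking assumes that wild-type parB, delivered this way, would bring segregation back to normal. I cannot get that assurance from the blots. A single-crossover integrant can have wild-type-looking amounts of both proteins and still produce anucleate cells and swim badly. A harmless substitution could therefore look dead, and we would crystallize the wrong protein.

So I first need a true revertant. I will exchange wild-type parB into the null using sacB counterselection, then check by PCR and sequencing that the backbone, duplication and null allele have gone. If that strain recovers, I will place each variant at the native locus in the same way. If it does not, I will look for secondary mutations.

I will grow these beside the parent and null, matching medium and phase, count at least 5,000 cells before calling any allele normal, and score motility separately. I will also include a wild-type integrant, since this concern rests on one allele in one background and ours might partly recover. On Friday I will give the group a construction schedule and explain why the shortlist must wait.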